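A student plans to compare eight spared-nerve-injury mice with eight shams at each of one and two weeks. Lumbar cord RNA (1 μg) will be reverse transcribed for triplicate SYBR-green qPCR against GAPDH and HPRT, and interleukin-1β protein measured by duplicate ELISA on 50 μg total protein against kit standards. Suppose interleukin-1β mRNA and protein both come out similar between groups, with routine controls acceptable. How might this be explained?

The signal begins mainly in glia of the dorsal horn on the injured side, so dissection is the first place it could be lost. If that region supplies roughly a fifth of the sample, a local doubling becomes a 1.2-fold change, whereas a tenfold rise still gives nearly threefold. Dilution could therefore hide a modest response, but hardly a strong one.

Extraction and reverse transcription should lose similar fractions of the transcript in both groups, and two stable references make a compensating normalization error unlikely. The protein can remain as precursor, be cleaved and secreted, or stay in the discarded pellet. An ELISA may not distinguish precursor from mature cytokine, and 50 μg of cord protein may read near its floor. Similar values count only if they lie within the standard curve, although neither protein limitation would explain the unchanged mRNA.

The likeliest explanation is that this injury produces little sustained increase in lumbar interleukin-1β at one and two weeks. Pain hypersensitivity can be maintained by other mediators, so this does not imply failed surgery. The conclusion should be limited to bulk abundance at those times, leaving open an earlier pulse, a small local rise or altered processing. Testing a local rise would require ipsilateral dorsal horn samples.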